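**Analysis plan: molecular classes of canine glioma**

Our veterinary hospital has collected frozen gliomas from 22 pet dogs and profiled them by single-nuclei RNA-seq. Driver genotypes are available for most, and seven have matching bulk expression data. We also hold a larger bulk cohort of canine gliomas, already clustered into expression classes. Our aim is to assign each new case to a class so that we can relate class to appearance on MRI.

**Primary profile.** We will sum raw counts from each dog's neoplastic nuclei only, selected by inferred copy-number changes and markers, without integrating across dogs. Neurons, normal glia, vascular cells and immune cells will be excluded. Their share of nuclei depends on sampling and isolation and need not match their share of bulk RNA. Including them could place a glioma beside reference samples that simply contain much normal brain.

**Assignment.** Profiles will be quantile-normalized to the cohort's log-scale distribution and corrected for platform with genotype accounted for. We will center the class-defining genes to match the cohort, project into its fixed embedding, and label cases by their neighbors.

**Validation.** Reports on this approach are mixed, and it may not transfer to canine glioma, particularly if a class is mainly immune-defined. We will therefore process all-nuclei sums in parallel and check both constructions against the seven bulk partners.

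**Reporting.** Unless that check favors pooling, the neoplastic call will settle disagreements. We will list neoplastic fractions and leave sparse cases unassigned if resampling changes their class.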